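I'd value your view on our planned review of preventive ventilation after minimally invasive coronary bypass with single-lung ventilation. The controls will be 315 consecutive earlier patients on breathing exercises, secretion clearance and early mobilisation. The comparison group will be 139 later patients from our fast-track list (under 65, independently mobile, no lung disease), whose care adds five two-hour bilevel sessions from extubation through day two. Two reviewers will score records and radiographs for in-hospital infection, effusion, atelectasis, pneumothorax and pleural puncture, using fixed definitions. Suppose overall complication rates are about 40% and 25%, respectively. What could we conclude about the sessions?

Let's start with how patients get into each group. Our controls include everyone, whereas the bilevel group contains only younger, mobile patients without lung disease. Age, immobility and lung disease are major predictors of postoperative pulmonary complications, so we would expect the second group to do better even if the sessions did nothing.

Could that explain 15 percentage points? As a rough illustration, suppose half our controls would have qualified for fast-track care and had a 25% complication rate, while the others had 55%. We would get 40% overall, exactly as supposed, with no treatment benefit. That risk gradient is entirely plausible. The later group may also benefit from greater surgical experience and earlier extubation, and fixed scoring definitions correct none of this.

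Next we should ask what the sessions can physically change. Positive pressure can reopen collapsed lung and perhaps reduce infection, but it cannot prevent a pleural breach made during surgery, and it could aggravate an air leak. If pleural puncture means an operative injury, a fall in it points to differences in surgery. If it means later drainage, it mostly reflects effusions and local practice. We should therefore report the components separately.

As planned, we could conclude only that selected later patients had fewer complications, and selection could account for the whole gap. We should apply the same fast-track criteria to the 315 controls, compare only eligible patients, adjust for remaining risk factors and examine trends over time. We should expect the gap to shrink, possibly to nothing. A remaining reduction in atelectasis or infection would justify a concurrent randomised comparison.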